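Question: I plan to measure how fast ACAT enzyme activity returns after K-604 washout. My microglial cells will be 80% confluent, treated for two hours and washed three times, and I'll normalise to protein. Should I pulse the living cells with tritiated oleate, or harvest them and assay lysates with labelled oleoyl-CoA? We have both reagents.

Best answer: Your readout has two inputs, and your treatment reaches both, so a rise can be credited to the wrong one. Bacteriologists meet this when an iron-regulated gene rises in an efflux pump mutant: it suggests iron starvation, but envelope stress is driving it.

Your inputs are active enzyme and nearby cholesterol. Inhibition quickly enlarges that cholesterol pool, so after washout living cells esterify well above vehicle, exaggerating recovery. Dividing by protein won't help.

Use lysates, reconstituted with excess cholesterol. Solubilise in buffer with 2.5% CHAPS and 1 M KCl, add 10 µL to 100 µL of phosphatidylcholine-taurocholate micelles containing 1.8 mM cholesterol, and react with oleoyl-CoA for ten minutes at 37°C. K-604 inhibition persists through the detergent and dilution, so include unwashed cells as your starting point, and compare each later harvest with identically washed vehicle cells.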